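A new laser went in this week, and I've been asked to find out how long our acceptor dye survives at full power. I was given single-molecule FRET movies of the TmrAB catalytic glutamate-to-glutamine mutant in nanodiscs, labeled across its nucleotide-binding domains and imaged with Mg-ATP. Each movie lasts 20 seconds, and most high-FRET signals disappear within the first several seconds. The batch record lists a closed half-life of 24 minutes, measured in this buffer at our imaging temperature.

A high-FRET trace arises while the domains are together and both dyes work, and it ends when a dye bleaches or the domains separate. These routes compete, so their rates add: 1/τ_observed = k_bleach + 1/τ_closed.

That causes trouble when reopening is about as fast as bleaching, or faster. The mutation alone wouldn't reassure me, because mutant MRP1 opens after roughly half a minute, just like its wild type. If I had only a closed structure, I'd measure occupancy and dwell time for both the mutant and vanadate-trapped wild type before trusting either.

But this batch's persistence is already known under my conditions. Its mean closed lifetime is 24 minutes divided by ln 2, or about 2,100 seconds. Only about 1% of closed molecules would open during an entire movie, and fewer still before bleaching. I can treat the losses as bleaching and do the ordinary analysis.

1. I'll select isolated spots with one donor and one acceptor that begin at high FRET, using fields that had not been illuminated before.

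2. I'll time each from the start of illumination to permanent acceptor loss. A brief dark spell followed by recovery doesn't count as bleaching.

3. I'll count an acceptor bleach when its signal falls and the donor brightens. If the donor dies first or the movie ends, I'll censor the trace there and keep its observed time.

4. I'll divide the summed observation time, including censored traces, by the number of acceptor bleaches, N. That gives the mean lifetime, with a relative standard error near 1/√N.

5. I'll compare the survival curve with a single exponential, and check the center of the field against its edges for uneven illumination.

6. I'll report the lifetime with the laser power, frame time and buffer.

The movies I already have are enough for this job.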